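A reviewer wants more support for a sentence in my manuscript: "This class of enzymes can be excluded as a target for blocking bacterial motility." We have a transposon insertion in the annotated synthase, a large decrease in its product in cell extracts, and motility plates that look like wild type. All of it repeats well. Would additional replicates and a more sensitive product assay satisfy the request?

Neither would support that sentence. Both sharpen a result about one gene, while your claim covers a class. The missing evidence is whether another copy runs motility. Its share of the product can be too small to notice in an extract. In Acinetobacter baumannii, the weaker catalyst PPK1A is the one surface motility depends on, although it is loss of PPK1B that drains polyphosphate.

I would build the revision as follows.

1. Inventory the enzymes. Run a protein similarity search against the strain you actually used, add any other families that form this product, and locate your insertion among them. Finding only one enzyme would largely answer the concern.

2. Put a mutant of every copy on motility plates, and assay product independently. This matters most. A strain with wild-type product stays in the experiment. Should all of them move normally, add a multiple mutant in case the copies substitute for each other.

3. Standardize the inocula. Differences in phase variant or passage can masquerade as gene effects, so match both and run fresh cultures beside passaged ones.

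4. Cross genotype with chemistry. Take a compound shown to inhibit each purified isoform, set its concentration from dose-response and growth curves, and test all strains with it and with vehicle.

5. Analyze by two-way ANOVA with Tukey comparisons, using motility = genotype + treatment + genotype × treatment. Losing the responsible isoform should reproduce the drug's effect on wild type and leave nothing more for it to inhibit. Rule out a measurement floor. Any mutant that remains sensitive still contains a target.

6. Restore the gene or test an independent insertion, then word your conclusion for that isoform and motility alone.

Keep "excluded" only if the whole family comes up negative. Evidence for this division of labor is thin and differs between labs, so let your own mutants settle it.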